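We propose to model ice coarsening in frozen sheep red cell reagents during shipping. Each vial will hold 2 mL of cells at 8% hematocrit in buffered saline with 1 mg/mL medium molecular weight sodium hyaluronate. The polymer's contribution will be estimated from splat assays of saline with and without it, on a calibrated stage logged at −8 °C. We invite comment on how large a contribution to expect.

Reviewers will think first of temperature drift, which your calibration and logging address. My concern is with measuring a parameter in a partial formulation and applying it to the whole. This assumes that ingredients act independently. Where one modifies another, the parameter can be reproducible and still wrong.

Your assay should put the hyaluronate contribution near zero. In the presence of sheep red cells at this density, however, the polymer reduces grain size by something like 40%, an effect that is thinly documented and not yet explained. The model would probably overstate coarsening in the vials and give the polymer no credit.

Because inhibition can emerge only once cells are included, please measure polymer plus washed cells against washed cells alone, both at 8%, alongside the proposed pair. Use at least three independent replicates. For time courses, put the same four groups through a sandwich assay in 60% sucrose by weight, imaging every two minutes for 50 minutes at −8 °C. Base the polymer's contribution on the pair containing cells.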